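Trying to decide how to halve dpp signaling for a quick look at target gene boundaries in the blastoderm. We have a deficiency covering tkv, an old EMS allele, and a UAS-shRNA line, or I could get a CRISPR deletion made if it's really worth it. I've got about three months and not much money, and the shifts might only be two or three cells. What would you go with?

I'd use the tkv deficiency, brought in through the mother, and check by pMad staining that it really lowers signaling. Much of the early receptor is maternal, so the mother's genotype matters most. Half the receptor need not mean half the signal, though, and the effect could be small.

Outcross the deficiency to your control strain, then cross non-balancer Df/+ virgins to wild-type males, alongside control mothers of a matched background. Collect embryos aged two to four hours at 25°C, and stain for pMad together with a high-threshold target such as Race and a broader one such as ush. Race is the likelier to respond.

Image dorsal views in late cycle 14, staged by membrane invagination, because the pMad stripe narrows quickly enough to mimic your effect. Count the full domain width in nuclei at a fixed position along the embryo, blind to genotype. About 20 embryos per group across three collections should reveal a two-cell change if the standard deviation is two cells or less.

The other options each have a place:

- The EMS allele, assuming it is in tkv, is your best confirmation, since the deficiency removes neighboring genes. Check on FlyBase whether it is a null, and outcross it too.
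- The shRNA is the fallback if heterozygous mothers show nothing. It needs a maternal Gal4 driver and a germline-competent vector such as VALIUM20 or VALIUM22, and it may remove far more than half.
- A dpp null heterozygote is the most direct way to halve the ligand and has a clear effect. Because dpp is haploinsufficient, you need a stock carrying a covering duplication.
- A CRISPR deletion would use most of your three months and give the same tkv dose as the deficiency, so I'd skip it.

Order the driver and dpp stock now, and switch if pMad looks unchanged by week five.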